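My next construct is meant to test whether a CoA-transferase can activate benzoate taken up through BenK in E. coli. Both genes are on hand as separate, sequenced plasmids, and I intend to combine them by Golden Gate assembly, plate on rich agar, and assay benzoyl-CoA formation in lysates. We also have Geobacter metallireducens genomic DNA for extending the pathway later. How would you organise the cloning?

Most people would join the two genes first, trusting plates without benzoate to keep them harmless. Yet in E. coli on rich medium, that pair gives no correct clones, although either gene clones alone. Adding enzymes that use up benzoyl-CoA lets you recover the plasmid with both activities intact.

Amplify bbsABCD from your Geobacter DNA and include it in the same assembly. Once the sequence is verified, run your lysate assay and confirm that benzoate hinders growth more than it does without BenK. Skip the two-gene stage and build the extended operon.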